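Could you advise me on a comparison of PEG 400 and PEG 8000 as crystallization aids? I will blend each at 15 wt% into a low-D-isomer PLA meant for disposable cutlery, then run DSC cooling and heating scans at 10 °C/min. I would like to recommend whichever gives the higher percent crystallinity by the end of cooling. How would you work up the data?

Find out which crystal form each blend produces before ranking them. At your loading and rate, PEG 1000 makes low-D PLA crystallize as α, although the cooling peak falls short of 100 °C and an exotherm precedes melting. Taking those features for α′ raises the calculated cooling crystallinity by around three parts in ten. Your two PEGs may or may not do likewise, and if they differ, one shared enthalpy could reverse a close ranking.

Stop an extra run of each blend after cooling and collect a room-temperature X-ray pattern. Match the (110)/(200) and (203) reflections to neat PLA crystallized near 140 °C for α or near 85 °C for α′. That settles cooling only, so treat anything formed on reheating as a separate question.

Extend the melt baseline, integrate down to a temperature T (°C) and divide by 0.85 to get heat per gram of PLA. Then divide by 45.7 + 0.74T − 0.0011T² J/g for α, or 20.9 + 0.74T − 0.0011T² J/g for α′.

For an ambiguous pattern, give the range between both answers. Recommend one PEG only if its value or range clears the other's.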